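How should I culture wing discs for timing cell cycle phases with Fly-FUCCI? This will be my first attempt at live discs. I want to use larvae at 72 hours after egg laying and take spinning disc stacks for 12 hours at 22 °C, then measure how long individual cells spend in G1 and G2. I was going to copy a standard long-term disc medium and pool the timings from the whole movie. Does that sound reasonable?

Make one addition to that medium, which is adenosine deaminase (ADA) at 8.3 ng/ml. Dilute Roche 10102105001 freshly to 10 µg/ml, pipette 41.5 µl into 50 ml, and write down the lot and specific activity. Discs of this age should do better in long culture with it, though this is bench knowledge and nobody should quote you a figure for the improvement. If your recipe lists methoprene, you can drop it, as no benefit was apparent in young discs.

Plot mitoses hour by hour before you pool anything. If proliferation fades in the dish, a long G2 late in the movie could reflect the culture, and pooling would bury that in your average.

If you do see a decline, put sibling discs into ADA or vehicle, using a single batch of medium, on each of two days. Count mitoses at 8–12 hours. Better counts with ADA mean you keep it, and good counts in both make it optional. Poor counts in both send you to enzyme activity and dose, dissection injury, mounting, light and base medium. Take your phase timings from cultures that keep dividing steadily.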